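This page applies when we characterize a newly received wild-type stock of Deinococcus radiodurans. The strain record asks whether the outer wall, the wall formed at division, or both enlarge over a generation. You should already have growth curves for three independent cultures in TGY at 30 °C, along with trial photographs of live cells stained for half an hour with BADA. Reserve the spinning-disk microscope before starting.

1. Stain exponential cultures with 30 µM BADA for 30 minutes, adding 15 µM Nile Red halfway, and wash. BADA leaves this organism's growing septa essentially unlabeled, so green photographs alone miss them.
2. Photograph an aliquot at once. Verify complete green rims and red-only septa channel by channel, because overlays can hide the weaker red and the pattern has had little independent testing.
3. Grow the rest for one doubling in the incubator, then photograph again. Two-laser movies risk arresting growth. Confirm that stained cultures keep their usual pace.
4. Pick 40–50 symmetric, newly separated pairs per time, with no new ingrowth. Matching stages prevents cell-cycle differences from passing as growth.
5. Record green and red-only lengths for one starting cell, and later for the outside of a daughter pair. The old septum now faces outward. Skip the new septum, which has no starting counterpart.
6. Apply a Mann–Whitney test to each region's lengths. As long as BADA remains where it was incorporated, an increase locates expansion. Expect both regions to lengthen.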